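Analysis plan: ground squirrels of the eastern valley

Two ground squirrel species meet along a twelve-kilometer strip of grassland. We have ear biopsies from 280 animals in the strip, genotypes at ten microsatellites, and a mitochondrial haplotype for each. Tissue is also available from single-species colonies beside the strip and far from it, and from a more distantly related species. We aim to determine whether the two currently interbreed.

Chance sharing of allele lengths can make NewHybrids misclassify perhaps a tenth of pure animals, enough to mimic a hybrid zone. Because that rate is poorly established, we will calibrate our panel first.

1. From adjacent and distant reference colonies, we will simulate parentals, F1s, F2s and backcrosses and analyze them with our final settings. Field calls must exceed 280 × f beyond its uncertainty, where f is the parental miscall rate.
2. We will repeat assignments on subsets, with and without references, and in Structure (K = 2). Changing or NewHybrids-only calls will remain unresolved.
3. We will type candidates and references at thousands of SNPs, requiring mixed ancestry and intermediate positions on the principal component separating the species.
4. We will calculate D = (ABBA − BABA)/(ABBA + BABA) with a block jackknife, ordering populations as distant A, strip A, strip B and outgroup. Ongoing local gene flow predicts positive D. Mitochondrial mismatches alone will not count.

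Hybrids will be termed putative until confirmed. An absence of SNP admixture in shared grassland will support strong isolation.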